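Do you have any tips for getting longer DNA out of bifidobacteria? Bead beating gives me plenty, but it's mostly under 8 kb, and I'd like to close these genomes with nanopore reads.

Swap bead beating for enzymatic lysis of young cells, which should give you fragments of tens of kilobases.

1. Harvest 5 to 10 mL at mid-log phase, around OD600 0.5 to 0.8, as stationary cells are much tougher. Wash in TE to remove medium and loose polysaccharide.
2. Resuspend in 0.5 mL TE with 20% sucrose, 20 mg/mL lysozyme and 100 to 200 U mutanolysin. Incubate for one to two hours at 37 °C.
3. Add RNase A, then SDS to 1% and proteinase K to 0.2 mg/mL. Hold at 55 °C for an hour, looking for a clearer, viscous lysate.
4. Extract gently with phenol-chloroform, then chloroform, precipitate with salt and ethanol, and spool the DNA. A high molecular weight kit also works if you'd rather avoid phenol.
5. Dissolve overnight in 10 mM Tris, pH 8. Use wide-bore tips, and avoid vortexing or overdrying.
6. Check that Qubit and NanoDrop roughly agree, then use a ligation kit with the long fragment buffer.

If a strain resists lysis, grow it with about 1% glycine to weaken the wall. Failing that, bead beat for just 5 to 10 seconds and use a short read eliminator kit.

Aim for 50-fold coverage and a read N50 above 10 to 15 kb, which usually spans the rRNA repeats. Keep some DNA without size selection so you don't lose small plasmids.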